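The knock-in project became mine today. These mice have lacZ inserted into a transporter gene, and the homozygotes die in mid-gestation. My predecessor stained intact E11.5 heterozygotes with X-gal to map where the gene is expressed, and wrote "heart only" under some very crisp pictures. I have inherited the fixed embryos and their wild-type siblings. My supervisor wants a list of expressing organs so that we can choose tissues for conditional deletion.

I can't cross off the liver yet. Even crisp pictures can miss staining there, probably because it is full of blood and pressed under the heart. How often that happens is unknown, so I'll look directly.

I'll section several heterozygotes and a wild type through both organs. My histology request will say "ethanol to paraffin, no xylene", since xylene could wash away the evidence. If the heart stays blue, I'll search liver cells, erythroblasts too, for stain that recurs on two sections. Meanwhile, my list will show the liver as unresolved.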